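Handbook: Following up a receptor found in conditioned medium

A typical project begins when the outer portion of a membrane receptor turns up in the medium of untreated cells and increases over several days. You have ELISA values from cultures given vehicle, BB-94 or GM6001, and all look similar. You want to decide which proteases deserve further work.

Release here is unstimulated and takes days, conditions under which these drugs can miss ADAM17 despite generous daily dosing. How often this happens is unknown, so check directly.

1. Stably express two independent ADAM17 shRNAs, because agreement guards against off-target effects.
2. Blot before and after collection, because poor depletion makes a negative result uninformative.
3. Compare soluble receptor per cell with a non-targeting control. If both shRNAs lower it, retain ADAM17 regardless of the drugs.
4. Overexpress TIMP-1, TIMP-2 and TIMP-3 individually, because sensitivity to only TIMP-3 supports that verdict.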